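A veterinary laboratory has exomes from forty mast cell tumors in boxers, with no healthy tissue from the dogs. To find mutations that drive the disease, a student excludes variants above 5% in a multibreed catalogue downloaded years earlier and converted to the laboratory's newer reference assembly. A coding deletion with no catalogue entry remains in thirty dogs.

1. Where do these calls come from?

Each tumor contains the dog's inherited variants plus acquired ones. Inherited alleles omitted during catalogue building or conversion pass the filter, however common they are.

2. What should precede calling the deletion a driver?

Normalize and reannotate against current canine exome, genome and boxer-specific resources, where available. Exclude variants exceeding 5% in any, and never record missing as zero. Confirmation requires matched healthy tissue.

3. How much will updating matter?

Human exome removals can rise by tens of percent, but dogs may differ. Filter identical calls with each release and compare counts.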